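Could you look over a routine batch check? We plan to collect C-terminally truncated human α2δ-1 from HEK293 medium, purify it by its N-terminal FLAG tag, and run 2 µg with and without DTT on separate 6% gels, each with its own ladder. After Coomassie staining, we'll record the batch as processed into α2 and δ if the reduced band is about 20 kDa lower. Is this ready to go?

The usual concern would be DTT diffusing into the unreduced lane, but your separate gels rule that out. What bothers me is that you would declare a piece missing without ever looking for that piece. A stain shows how far a protein travels, and a treatment can alter that distance while leaving the chain whole.

Your construct is a case in point. It runs near 200 kDa unreduced and 180 kDa reduced even when most of it has never been cut. Nobody knows why. Because the drop is about what losing δ would give, your criterion would pass a mostly uncleaved batch as processed.

So the plan isn't ready: a shift of the right size, in the right direction, doesn't establish cleavage. Add a δ-specific blot of both samples, as FLAG will remain on the big band whatever has happened. Use a gradient gel, because released δ is small, around 25 kDa when tagged, and would be lost at the front of a 6% gel. Strong δ signal in the reduced main band, with only a faint small band, suggests minor cleavage at most.

Then hold an aliquot in 10 mM DTT overnight at 4 °C, desalt it, and compare it with untreated protein by linear MALDI-TOF in sinapinic acid. Cleaved protein should shed about 11 kDa plus glycans, whereas uncleaved protein stays within about 0.1 kDa. Fill in the batch record once blot and masses agree.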